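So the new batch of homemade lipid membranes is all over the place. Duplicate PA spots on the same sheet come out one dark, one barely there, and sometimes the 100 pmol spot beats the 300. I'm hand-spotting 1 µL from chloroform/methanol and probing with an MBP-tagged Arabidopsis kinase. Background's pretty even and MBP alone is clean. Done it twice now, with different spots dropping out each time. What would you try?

My best bet is the spotting. Different spots dropping out each time, with even background and a clean MBP control, suggests that variable amounts of PA are reaching the sheet. There are three likely reasons, in this order.

1. The pipette isn't delivering 1 µL. Chloroform drips from air-displacement tips and evaporates inside them. Use a glass Hamilton syringe or calibrated capillary, rinsed with solvent between samples. Dispense slowly with the tip barely touching the membrane, supporting the sheet by its edges so that lipid can't wick into anything underneath.

2. The PA isn't fully dissolved. Its salts, especially with saturated chains, can come out of cold chloroform/methanol. Warm the stock to room temperature before opening, bath sonicate until clear, and make fresh dilutions in capped glass vials. Chloroform/methanol/water at 1:2:0.8 is a useful spotting solvent and evaporates more slowly.

3. The spots are damaged or lifting off. Chloroform-rich mixtures can attack nitrocellulose, so look for glassy or pitted patches and use the mixture above if you see them. Dry for an hour in the dark before blocking, and keep the sheet submerged with gentle rocking.

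To tell these apart, spot two identical sheets with four replicates each of 100 and 300 pmol, comparing your current method, the syringe with old solution, and the syringe with fresh solution. Probe one sheet as usual. Stain the other straight after drying with iodine vapour, if your PA is unsaturated, adding a row at a few nanomoles in case the lower amounts are too faint. If the syringe fixes it, delivery was the problem, whereas needing fresh solution points to solubility. Even staining with patchy binding suggests a problem during processing, so try less Tween.

Blocking before adding the protein can also make spots faint and erratic, possibly by covering the lipid head groups. If you block first and the spotting checks out, put a dried sheet straight into fresh blocker already containing the kinase. This may not help with PA, so run a pre-blocked sheet alongside, with the same kinase incubation time and exposure.

If it remains erratic, run a commercial strip with the same kinase prep, or move to liposome co-sedimentation using PC with and without 10 to 20% PA. That would also be stronger evidence for binding.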